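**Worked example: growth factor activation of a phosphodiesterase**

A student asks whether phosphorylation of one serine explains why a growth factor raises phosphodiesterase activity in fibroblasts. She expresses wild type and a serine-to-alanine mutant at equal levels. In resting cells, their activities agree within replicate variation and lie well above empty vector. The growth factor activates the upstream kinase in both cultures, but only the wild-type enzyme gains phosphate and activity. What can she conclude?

She can conclude that the data support activation through phosphorylation of this serine. An alanine mutant misleads when the replacement itself destroys resting activity, as reportedly happens at Ser-505 of phospholipase D1, where glutamine is the informative substitute. Here the resting measurements already exclude that problem, because (mutant − vector)/(wild type − vector) is about one. Her enzyme works normally until asked to respond, so she has no need to add a glutamine construct. She should keep the alanine mutant and report absolute activities and fold changes for both proteins.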